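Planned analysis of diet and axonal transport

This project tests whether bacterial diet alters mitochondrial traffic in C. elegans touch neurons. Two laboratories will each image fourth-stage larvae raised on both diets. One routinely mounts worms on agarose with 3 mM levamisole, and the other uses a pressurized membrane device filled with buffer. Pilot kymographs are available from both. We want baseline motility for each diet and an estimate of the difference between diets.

Diets will be compared within each laboratory, and baselines will come from untreated animals. Merging sites would mislead, because levamisole is expected to raise the moving fraction about twofold while lowering anterograde speed. No single correction factor can repair both. The laboratory using it will match dose and exposure across diets.

Since support for these expectations is limited, one site will first image about 15 stage-matched larvae under each of three conditions: device, drug, and both, at constant device pressure. If the combined condition tracks the drug condition, that indicates a drug effect. If it tracks the device condition, mounting is suspect.

All movies will share one region and duration at three frames per second. Movers must cover at least 0.6 μm in five frames, with jitter below that limit and faint mitochondria equally visible across conditions.

Per-animal fractions, calculated as movers over total, will undergo analysis of variance with corrected pairwise tests. Speed and flux, calculated as 100 × movers / (hours × micrometers), will be reported separately by direction. Pilot variance will set the sample size for flux.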